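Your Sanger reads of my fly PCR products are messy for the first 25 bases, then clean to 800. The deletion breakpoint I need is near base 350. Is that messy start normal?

Yes, that's completely normal. The first 20 to 40 bases of a Sanger read are usually poor because the shortest fragments don't resolve well in the capillary. Clean sequence out to 800 is a good read, and base 350 is well within its most reliable stretch.

Trim the messy start and align the rest to the reference. The deletion should appear as a gap, or as two separate matching blocks if it is large. Check that the chromatogram shows single peaks across the junction, and note any extra bases inserted there. If the two ends share a few identical bases, the exact breakpoint will be ambiguous within that stretch, which is common and doesn't call for resequencing.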